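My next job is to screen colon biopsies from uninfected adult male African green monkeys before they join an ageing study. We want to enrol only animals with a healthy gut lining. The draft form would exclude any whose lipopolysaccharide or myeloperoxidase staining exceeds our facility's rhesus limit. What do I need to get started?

First I need a different reference, or I could reject healthy monkeys. There is a captive green monkey population whose uninfected colon stains like that of some rhesus with chronic SIV, although the epithelium is largely continuous and peripheral nodes are almost clear. I should establish our colony's own range and measure claudin-3 gaps as a percentage of epithelial length. Where an axillary node is available, I can look for microbial spread too. I will strike the rhesus limit from the form and decide enrolment on those findings combined.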